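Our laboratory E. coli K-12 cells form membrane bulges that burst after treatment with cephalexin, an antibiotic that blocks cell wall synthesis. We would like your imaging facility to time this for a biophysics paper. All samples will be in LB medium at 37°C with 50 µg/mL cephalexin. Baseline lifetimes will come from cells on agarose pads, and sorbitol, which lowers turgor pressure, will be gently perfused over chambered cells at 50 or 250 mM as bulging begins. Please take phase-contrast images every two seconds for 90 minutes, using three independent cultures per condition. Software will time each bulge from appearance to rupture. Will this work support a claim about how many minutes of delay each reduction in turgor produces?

The claim needs each sorbitol concentration to correspond to a known reduction in turgor for as long as a bulge lasts. Adding 50 or 250 mM raises external osmotic pressure by roughly 1.3 or 6.4 atmospheres, and water leaves within seconds. But these cells are alive, warm and well fed. E. coli responds by importing potassium within minutes, then accumulating compatible solutes such as glycine betaine, which LB supplies. Cephalexin does not stop that transport. Turgor could therefore recover on the same timescale as the delay being measured, probably sooner after the smaller step, and bulges appearing later might experience little reduction at all. The delay could largely reflect how long cells take to adapt.

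K-12 can also take up and metabolise sorbitol. That requires induction, though, and perfusion keeps replenishing the external supply, so I regard it as secondary to osmoregulation.

Next, the baseline cells sit under agarose while the treated cells are in flowing liquid. A pad can physically support a fragile bulge, and it differs in oxygen supply and evaporation, while even gentle flow adds some shear. Any resulting lifetime difference would be credited to sorbitol, and three cultures would simply reproduce that bias. Comparing 50 with 250 mM avoids it, but gives no delay relative to untreated cells.

The imaging itself seems adequate. Two-second frames resolve lifetimes of minutes, and phase-contrast illumination should cause little damage.

As designed, I am fairly sure this will not support minutes of delay per reduction in turgor. I would run it as a measurement of the delay following a specified sorbitol step, with two precautions. Collect the baseline in the same chambers, using an identically timed switch to sorbitol-free LB with cephalexin. Then track cell width and bulge size from the switch onward in the same images, so that shrinkage and recovery can be related to each rupture, bearing in mind that size is only an indirect indicator of pressure.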